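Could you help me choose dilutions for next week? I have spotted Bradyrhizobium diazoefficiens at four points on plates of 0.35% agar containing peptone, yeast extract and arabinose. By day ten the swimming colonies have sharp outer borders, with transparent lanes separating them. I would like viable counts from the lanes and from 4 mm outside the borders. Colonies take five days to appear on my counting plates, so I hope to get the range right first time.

The usual estimate puts the visible border at 10⁷–10⁸ cells/ml, as in broth, and lets density fall exponentially to about 10⁵ a few millimetres out. That can be 100-fold too low. Thin, hazy agar can hide many cells, and some swimmers appear to travel ahead without growing to full density.

Plan for about 10⁷ CFU/ml at 4 mm and 10⁸ in the lanes. These are rough guides from one strain, so bracket them widely.

Sample from the outside inward, adding more distant points until counts reach the detection limit. Use an uninoculated plate as your blank. Put 100 µl of agar into 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, counting that first tenfold step.

Calculate CFU/ml as colonies ÷ (0.02 × total dilution). Expect roughly 20 colonies per drop at 10⁻⁴ for the outer sample and at 10⁻⁵ for the lanes. If you suspect carryover, look for fluorescently tagged cells in the agar before discarding a count.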